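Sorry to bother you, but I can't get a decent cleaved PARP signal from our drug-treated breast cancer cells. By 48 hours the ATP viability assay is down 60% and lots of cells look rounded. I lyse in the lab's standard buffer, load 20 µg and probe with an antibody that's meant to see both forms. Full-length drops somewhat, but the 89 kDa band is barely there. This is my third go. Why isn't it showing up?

My best bet is that you're losing the apoptotic cells before lysis. They round up and detach, so aspirating and washing discards most of the cleaved PARP. Collect the medium and washes, spin at 500 × g for five minutes and combine the pellet with the attached cells. Run the floaters separately once to see whether that's where the signal went.

Next, 48 hours may be too late, since dying cells eventually leak and degrade their proteins, so try 8, 16, 24 and 48 hours. Mild buffers can also extract PARP poorly. Use RIPA with fresh inhibitors and sonicate, or lyse directly in SDS sample buffer, and load 30 to 40 µg.

Include a positive control, such as HeLa or Jurkat cells given 1 µM staurosporine for four hours. If that shows no clear 89 kDa band, switch to a cleavage-specific antibody.

If the control works and your pooled samples stay negative, there may be little apoptosis. ATP also falls with growth arrest or metabolic stress, and rounding can mean mitotic arrest. Cell counts and annexin V with a viability dye will help separate these. If your cells are MCF-7, they lack caspase-3, so PARP cleavage can be weaker even when they die.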